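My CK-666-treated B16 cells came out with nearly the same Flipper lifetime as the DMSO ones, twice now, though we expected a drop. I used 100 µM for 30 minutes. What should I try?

I'd first check that the CK-666 is working and that you can detect a lifetime drop. Your dose and timing are standard, so if both checks pass, look at where and when you measure.

1. The drug may be inactive or washed out. It reverses quickly, so include it in the staining and imaging media. Lamellipodia of cells on laminin should collapse within minutes. If they persist, make fresh stock.
2. Flipper may barely respond in your cells. It reports lipid packing, and Arp2/3 inhibition can change membrane-cortex attachment or promote blebbing without much altering that. Add 200 to 300 mM sucrose as a positive control, expecting a drop of a few tenths of a nanosecond within minutes. If that fails, troubleshoot staining and fitting.
3. Averaging may hide a local change. Analyse the basal membrane about 3 to 10 µm behind the leading edge separately, where lifetime should decline inward in controls and flatten with CK-666. Skip the outer 1 to 2 µm, which on glass reads high even without protrusion, probably because it includes unadhered membrane with a longer lifetime. Exclude internal vesicles and pool at least 10,000 photons per region.
4. The change may be transient. Image the same cells before treatment and at 2, 5, 10 and 30 minutes, alongside DMSO controls. Keep the Flipper concentration constant during addition.

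You can cover all four in one time course that ends with sucrose. If lamellipodia vanish and only sucrose shifts the lifetime, measure tether forces before concluding that tension is unchanged.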